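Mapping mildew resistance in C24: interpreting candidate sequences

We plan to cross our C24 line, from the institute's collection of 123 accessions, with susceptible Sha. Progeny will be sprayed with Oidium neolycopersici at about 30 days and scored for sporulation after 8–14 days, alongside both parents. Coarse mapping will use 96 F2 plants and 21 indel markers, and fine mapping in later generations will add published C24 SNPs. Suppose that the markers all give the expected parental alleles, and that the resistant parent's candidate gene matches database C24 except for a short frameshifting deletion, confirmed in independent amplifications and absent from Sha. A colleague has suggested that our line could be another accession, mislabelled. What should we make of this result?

Could seed handling have swapped our line? With 123 accessions, that is possible, and any one indel marker could match by chance. But another accession would need to carry the C24 allele at all 21 indels, at the published SNPs we tested, and across the candidate gene apart from this deletion. Unrelated accessions typically differ at roughly one base in every few hundred, so I would expect mismatches. Only a very close relative could pass, making mislabelling a poor explanation.

Could amplification or sequencing have made the deletion? Polymerases slip in repeats, and cloning can fix an error from one molecule. However, the same deletion appears in independent amplifications and is absent from Sha, while slippage usually produces mixed reads. Extraction reagents would not remove the same few bases each time, and spraying with mildew would not either.

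That leaves the dullest step, which is propagating the seed. Repeated selfing through a few plants readily fixes a spontaneous mutation, so separately maintained stocks of one accession can differ. Such a hit is rare in any given gene, but mapping a phenotype leads me straight to it.

I would conclude that our line is C24, most likely a substock carrying its own loss-of-function allele, which is a strong candidate for the resistance. I would give it a distinct stock name, then sequence and inoculate independently sourced C24, which also checks for a database error. Cosegregation and restoration of susceptibility by the intact gene would establish causation.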